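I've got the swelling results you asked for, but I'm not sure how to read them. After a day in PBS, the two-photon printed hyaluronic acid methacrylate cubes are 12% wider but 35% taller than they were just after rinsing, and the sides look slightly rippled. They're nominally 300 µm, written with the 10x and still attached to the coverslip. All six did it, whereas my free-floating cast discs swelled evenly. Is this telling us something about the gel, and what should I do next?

This mostly reflects the coverslip. The bonded base can't expand sideways, so the gel swells upwards, and the resulting compression can ripple the sides. Your free discs have no such constraint. The volume gain is at most about 70%, equivalent to roughly 19% in each direction, though attached cubes will understate free swelling.

Next, print cubes with the same settings, release half, and measure both sets after rinsing and at 24 and 48 hours in PBS. Take widths at the base and top, since attached cubes should flare upwards.

If released cubes swell evenly and lose their ripples, the gel is fine. If they still grow taller or show ripples matching the layer spacing, crosslinking is uneven between layers, so reduce that spacing. For parts that must stay attached, shorten the design to compensate.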